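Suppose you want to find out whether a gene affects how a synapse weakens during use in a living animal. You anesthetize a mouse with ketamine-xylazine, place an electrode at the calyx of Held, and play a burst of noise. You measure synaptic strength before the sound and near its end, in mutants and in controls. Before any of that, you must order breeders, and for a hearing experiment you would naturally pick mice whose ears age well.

Auditory synapses are working even when the room is silent. Each spontaneous spike spends vesicles, so your baseline already reflects some use. In a simple depletion model, strength during sound divided by strength before it equals one plus fτ times the spontaneous rate, all over one plus fτ times the driven rate. Here f is the fraction spent per spike, and τ is the recovery time constant. Bring those rates closer together and the ratio approaches one.

That is probably why 129S2 × C57BL/6J hybrids, for all their durable hearing, show so little depression. They idle about twice as fast as C57BL/6J. So order pure C57BL/6J, record littermates at 30–60 days, and test their hearing. Measure the resting rate of every cell, make sure the genotypes fire similarly, and compare them below and above 20 Hz separately. The quiet cells, half or fewer, should lose around two fifths of their strength in controls.

This comparison of strains rests on few mice. With another strain, age or anesthetic, pilot both firing rates and depression first.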